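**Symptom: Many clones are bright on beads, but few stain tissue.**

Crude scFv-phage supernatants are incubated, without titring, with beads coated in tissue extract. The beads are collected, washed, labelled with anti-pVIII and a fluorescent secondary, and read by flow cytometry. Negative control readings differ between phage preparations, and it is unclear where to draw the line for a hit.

**Likely cause:** Anti-pVIII labels phage however they are attached. When free phage are removed first, background can climb with titre, so abundant nonbinders score as hits. Even a spin without a wash can have this effect.

**Remedy:** Postpone all separation until after the primary antibody. Bring the intact bead and supernatant mixture to 1 µg/mL anti-pVIII, and shake at room temperature for one hour. Then pellet, wash once with PBS and apply secondary at about 4 µg/mL. Unbound phage probably act as a sink for excess antibody, while binders retain enough label to be found.

**Verification:** Process phage lacking scFv at 10^8 to 10^10/mL both ways, and select the workflow whose baseline varies least. Include a known binder if available, since true signals may also dim. Recheck after any increase in antibody concentration.

**Limits:** The mechanism is unconfirmed and experience covers only one system, so let the controls decide for other beads, wash buffers or titres. Treat twice the control series' average as a working threshold, and confirm hits on sections after titring and sequencing.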